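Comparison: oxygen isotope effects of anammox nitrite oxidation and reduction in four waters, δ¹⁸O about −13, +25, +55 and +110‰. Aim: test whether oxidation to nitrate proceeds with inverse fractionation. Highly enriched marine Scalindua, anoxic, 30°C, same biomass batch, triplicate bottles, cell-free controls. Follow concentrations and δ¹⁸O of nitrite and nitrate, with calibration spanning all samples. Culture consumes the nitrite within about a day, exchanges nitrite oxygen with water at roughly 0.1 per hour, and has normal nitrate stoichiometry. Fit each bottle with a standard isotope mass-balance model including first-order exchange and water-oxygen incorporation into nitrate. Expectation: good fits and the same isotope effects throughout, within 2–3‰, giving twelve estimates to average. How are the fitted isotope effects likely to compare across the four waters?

Shared biomass and temperature should give the same intrinsic isotope effects in every water, and the calibration covers the enriched samples. The issue is whether the fits will recover those effects.

Nitrite oxygen first exchanges with water. At 0.1 per hour, about 90% of the initial disequilibrium disappears within a day, so much of the isotope movement reflects exchange. The model includes this, but only as a first-order process in the measured pool.

Nitrite then enters the cell, where it could exchange further before oxidation. Nitrite oxidoreductase is also reversible, so nitrate can return to nitrite and be reoxidised, acquiring more water oxygen. Normal stoichiometry constrains only net flux, and cell-free controls cannot reveal either route. Nitrate may therefore carry more water oxygen than the model allows.

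Such an error scales with the isotopic gap between water and nitrite. The waters span 123‰, and averaged over a day roughly 40% of that contrast remains. If an extra tenth of the nitrite-derived oxygen were replaced, the apparent oxidation effect would shift by about 5‰ across the series, exceeding your tolerance. Extra heavy oxygen in enriched water would resemble stronger inverse fractionation. The reduction estimate would shift in compensation, since nitrite constrains a weighted sum of both effects. Each bottle could still fit well, and triplicates would share the bias. The size of this extra exchange is unmeasured, but little is needed.

I would therefore expect the fitted effects to vary systematically with water δ¹⁸O, probably by more than 2–3‰, with the +110‰ water most distorted. Instead of averaging twelve estimates, fit all waters jointly with shared isotope effects and an adjustable extra water contribution to nitrate. Claim inverse fractionation only if its sign survives plausible values for the water-incorporation isotope effect, which trades off against it in every water.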